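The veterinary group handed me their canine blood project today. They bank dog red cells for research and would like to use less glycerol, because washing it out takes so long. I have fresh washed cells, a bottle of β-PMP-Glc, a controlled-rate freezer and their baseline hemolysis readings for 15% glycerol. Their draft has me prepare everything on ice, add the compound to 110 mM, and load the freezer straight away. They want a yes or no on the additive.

The minutes before loading could decide my answer. With slow cooling, this inhibitor can leave red cells 10–20 percentage points below glycerol alone if preincubation is cold or omitted, yet about as far above after 5–10 minutes at room temperature. Perhaps it needs warmth to get into the cell or its membrane, though that is unproven. The evidence is narrow, so I must find the window for dog cells myself.

1. I will make 300 µL samples in 15% glycerol, with 10 minutes at room temperature as my lead condition. Around it I will run 0, 5, 10 and 30 minutes, warm and on ice, each with its own glycerol control. Staggered additions will keep the times exact. Longer is not safer, as the benefit can fade by half an hour.

2. I will try doses on both sides of 110 mM. I cannot count on half the dose giving half the protection, because 55 mM can be worse than none.

3. I will nucleate at −5°C, hold five minutes, cool at 1°C/min to −40°C, and move the tubes to −80°C. Moving them sooner speeds freezing, which helps the controls and could hide a benefit. Spare tubes thawed just before transfer will show when damage occurs.

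4. After thawing at 37°C, I will calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction.

5. I will pick conditions from those thawed values. Unfrozen cells can tolerate exposures that reduce freezing survival, and strong inhibition in an ice assay does not guarantee protection.

6. I will measure methemoglobin too, since free para-methoxyphenol can leave cells intact while oxidizing nearly all their hemoglobin.

My answer will specify time, temperature and dose. Larger volumes and glycerol removal will need their own checks, and none of this will establish that the cells are fit to transfuse.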